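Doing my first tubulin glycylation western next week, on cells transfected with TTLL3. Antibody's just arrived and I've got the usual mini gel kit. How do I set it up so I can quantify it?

Measure glycylation relative to total tubulin in the same lane, ideally by two-colour fluorescence. First check your antibody's specificity: TTLL3 mainly adds single glycines, which TAP952 detects but polyG antibodies generally miss.

1. Transfect TTLL3 alongside empty vector or, better, a catalytically dead mutant. Mouse testis lysate makes a useful positive control.
2. At 24–48 h, rinse with PBS, lyse each well of a six-well plate in 200 µl Laemmli buffer, sonicate and heat at 95 °C for 5 minutes.
3. Run a pilot with 1, 2, 4, 8 and 16 µl of TTLL3 lysate on a 10% gel, and choose a load where both signals rise proportionally.
4. Wet transfer to nitrocellulose at 100 V for an hour, cold, then image with Ponceau and block in 5% milk.
5. Incubate overnight at 4 °C at the datasheet dilution, with anti-α-tubulin from another species. Probe for the TTLL3 tag too.
6. Subtract local background from unsaturated images and divide glycylation by tubulin, using three independent transfections.

If you only have ECL, use duplicate gels, since stripping removes protein unevenly. Aliquot one positive lysate as a reference for every gel, because empty vector will be too close to zero for meaningful fold changes.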